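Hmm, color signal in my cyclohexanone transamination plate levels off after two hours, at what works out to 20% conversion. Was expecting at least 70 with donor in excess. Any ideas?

I'd suspect the readout first. Assuming you're using nitrophenylethylamine, the red product precipitates, so absorbance can plateau while the reaction continues. Check for sediment, and measure cyclohexylamine by GC or derivatization HPLC at two hours and overnight. If the color misleads, rerun shaking upside down under clear adhesive film, which collects the pigment as a transparent layer. Read upright through that same film at 440 nm, recalibrating up to 1 mM product.

If it really is 20%, the enzyme may be dying or losing PLP, which excess amine can worsen. Cyclohexanone also evaporates from poorly sealed wells, so check that your film tolerates it. Give separate stalled wells fresh enzyme plus PLP, more ketone, or buffer alone.

If enzyme restarts it, try 0.5 to 1 mM PLP, less donor and 25 to 30 °C. If ketone does, switch to capped vials. If neither helps, check the pH is still 7.5 to 8, then halve the substrate loading to ease inhibition. Equilibrium is unlikely to be limiting when the coproduct precipitates.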